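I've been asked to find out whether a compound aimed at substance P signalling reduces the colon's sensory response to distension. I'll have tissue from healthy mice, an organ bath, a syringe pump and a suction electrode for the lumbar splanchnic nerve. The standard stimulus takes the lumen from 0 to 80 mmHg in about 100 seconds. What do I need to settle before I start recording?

My first question is whether the firing I'll measure depends on substance P at all. Being noxious doesn't guarantee that. With the standard stimulus, neither the NK1 blocker aprepitant at 10 µM nor the release inhibitor cromolyn at 100 µM produces a detectable drop in this preparation. I could collect beautiful traces, see no drug effect and learn almost nothing about my compound.

Both drugs do work on a slow rise to 120 mmHg, where each shrinks the area under the pressure-response curve by roughly a third. That is the stimulus I need. The likely explanation is that substance P needs longer to be released, although the extra pressure may be what counts. I'll preserve both features.

At the bench, I'll begin by quieting the muscle with 10 µM atropine and 10 µM nifedipine. With the outflow shut and the pump at 1 mL/h, I'll take each colon from 0 to 40 mmHg twice. Those are my reference ramps.

Only then does treatment start, and it stays on until the test is over. I need three sets of separate preparations: compound, vehicle and 10 µM aprepitant. Without that last set, I couldn't tell an inactive compound from an experiment that failed to reveal NK1-dependent firing.

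Each colon then gets one test fill, from 0 to 120 mmHg at the same 1 mL/h. That should take around 6-10 minutes.

For analysis, I'll take off the baseline rate, convert firing to a percentage of the peak on the second reference ramp, plot it against pressure and compare the areas between groups. If my compound lowers the area, I can report reduced firing, though that alone won't separate reduced release from receptor blockade or lower excitability.

So I'm booking the rig for slow fills, and I won't call the compound inactive on the strength of the standard stimulus.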